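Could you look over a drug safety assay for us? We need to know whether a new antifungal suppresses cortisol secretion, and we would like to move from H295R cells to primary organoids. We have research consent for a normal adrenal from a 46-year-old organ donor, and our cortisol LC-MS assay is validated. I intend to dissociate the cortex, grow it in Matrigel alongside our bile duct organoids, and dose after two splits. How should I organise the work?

Your cells come from adult adrenal cortex, so they will behave differently from your bile duct cultures. They have little capacity to divide and make organoids by assembling with their neighbours. Matrigel probably impedes that, and you should expect adherent growth followed by loss of most cells on splitting.

Culture them floating, without matrix. Treat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature and rinse twice with PBS. Add 30,000 cells per well in organoid medium supplying WNT3A, R-spondin1, EGF and FGFs 2, 7 and 10. Feed every third day without removing the aggregates, which should appear within a week.

Dosing after two splits is sensible, because expansion fades beyond the third. First verify that ACTH increases cortisol, then compare drug with vehicle under ACTH stimulation, measuring viability alongside. These organoids are mainly fasciculata-like, so draw no conclusions about aldosterone.

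The supporting evidence is narrow and concerns surgical tissue. Check your donor material by dividing cells recovered by cells seeded at each split.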